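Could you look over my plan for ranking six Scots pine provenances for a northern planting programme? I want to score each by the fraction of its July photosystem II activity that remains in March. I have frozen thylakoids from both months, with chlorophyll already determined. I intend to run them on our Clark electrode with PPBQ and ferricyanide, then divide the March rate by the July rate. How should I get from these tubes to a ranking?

Ordinarily you would assay in air-saturated buffer, but illuminated pine thylakoids consume oxygen despite both acceptors. This cuts July traces short and can reverse March ones, so your ranking would partly reflect uptake. Dark subtraction cannot correct a light-driven reaction.

Instead, bubble nitrogen through the chamber until oxygen reads zero. Add thylakoids in darkness and keep bubbling until zero returns, about ten seconds later. Stop the gas, seal without bubbles and promptly illuminate for one minute. Treat every sample identically, and calculate your ratios from early linear net rates per unit chlorophyll.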